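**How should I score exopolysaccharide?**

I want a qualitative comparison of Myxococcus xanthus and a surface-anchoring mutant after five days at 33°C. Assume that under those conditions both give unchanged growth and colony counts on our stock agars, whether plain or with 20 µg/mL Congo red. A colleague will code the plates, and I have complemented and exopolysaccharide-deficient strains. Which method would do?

**Best answer**

Scoring by eye invites bias, but coding takes care of that. Growing cells with an indicator raises another question, since indicators can hinder what they track. A fluorescent histone marker can slow the human cell divisions it is used to time, possibly by upsetting chromatin.

Congo red can likewise inhibit envelope mutants, leaving thin spots that seem short of polysaccharide. That error requires reduced growth or survival, and your strains suffer neither under these conditions.

Use ordinary Congo red plates, then. Spot equal inocula of all four strains on your 20 µg/mL agar, incubate as planned, and score the mutant's colour against the parent and the deficient control, checking that complementation reverses any change.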